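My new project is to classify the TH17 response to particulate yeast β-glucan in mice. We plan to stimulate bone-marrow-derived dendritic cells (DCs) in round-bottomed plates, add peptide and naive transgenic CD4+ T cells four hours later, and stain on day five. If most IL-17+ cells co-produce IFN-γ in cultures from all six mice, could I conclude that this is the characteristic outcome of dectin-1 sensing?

All six cultures would start at the same early point in an unfolding response. Where one cell instructs another, the outcome can depend on which signals are ready when they meet. A signal that needs several rounds of gene expression may come too late to count. Replication can't reveal this, because every replicate has the same schedule.

Human monocyte-derived DCs have such a signal. Dectin-1 induces IFN-β, which induces an integrin that helps activate TGF-β, and the integrin only peaks at around 16 h. This lag probably explains why briefly primed DCs yield mainly IFN-γ co-producers and long-primed ones yield a minority. I don't know that mouse cells behave alike. If they do, my four hours would inflate co-production, and I'd be describing my timetable as a property of the receptor.

So I could say only that DCs primed for four hours induced mainly IFN-γ+ TH17 cells. To say more, I must find out whether longer priming reverses the phenotype. I'll run 4 h, 48 h and unstimulated DCs from each mouse, and measure active TGF-β with reporter cells at several times, including at T cell addition. I'll also add 20 ng/ml active TGF-β1 to some short-primed co-cultures. If missing TGF-β is the explanation, their share of co-producers should drop toward that of the 48 h wells.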